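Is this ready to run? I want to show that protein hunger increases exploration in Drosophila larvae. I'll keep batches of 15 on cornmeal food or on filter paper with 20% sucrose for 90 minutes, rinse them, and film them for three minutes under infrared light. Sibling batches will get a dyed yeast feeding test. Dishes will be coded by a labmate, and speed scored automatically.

Best answer: People will ask about observer bias, but coded dishes and automatic scoring cover that.

I'd hold off because you're using one measurement to certify the cause of another. That works poorly when the preparation leaves an animal short of two things. Proving that it wants the first doesn't tell you which shortage is moving it.

Your larvae will lack protein, and they will probably also be losing water to that syrup. Expect them to crawl faster and eat more yeast, which will look like a complete story and lead you to give protein too much credit. They also drink about twice as much as fed larvae, and water by itself gets their crawling back to about normal.

Each readout needs a rescue of its own, so add batches that go from sucrose to plain water for 15 minutes. Run both assays on those, on fed larvae, and on larvae left on sucrose for the same total time. Measure water intake too. Keep your rinse quick and uniform, because larvae left waiting in water may lose the effect before you film them.

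If you can't add those batches, report the yeast intake as evidence of protein appetite, and say that the faster crawling may reflect thirst, possibly alongside hunger, which your design can't separate.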